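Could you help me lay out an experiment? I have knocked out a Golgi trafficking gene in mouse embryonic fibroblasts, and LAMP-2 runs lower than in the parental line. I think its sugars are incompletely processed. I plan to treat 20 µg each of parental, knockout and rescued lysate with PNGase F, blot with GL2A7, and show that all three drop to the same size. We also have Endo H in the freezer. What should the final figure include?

First, get a LAMP-2 antibody that is validated on the deglycosylated protein. With GL2A7, your likely figure is three smears beside three blank lanes, which says nothing about a shared core. Its epitope may depend on a glycan, or be disturbed when the enzyme converts asparagine to aspartate, but the cause is unsettled. Try an antibody to the sugar-free cytoplasmic tail, making sure your fibroblasts express the isoform it detects.

Second, pilot both antibodies on parental lysate with and without digestion. Findings with GL2A7 vary between labs, and this will tell you how it behaves in yours.

Third, work out where to look. Multiply the mature protein's residue count by 0.11 kDa and allow a little for O-glycans. The usual 100-110 kDa smear should fall to around 40-50 kDa, so keep that part of the membrane.

Fourth, prepare two 20 µg portions per line for each blot. Denature and incubate them together, adding PNGase F to one and buffer to the other, and load them side by side.

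Fifth, probe those same reactions for LAMP-1 with C54H11, which has detected the mouse protein after digestion. A strong band that has moved down shows that the enzyme and transfer worked.

Sixth, read the controls before the result. If LAMP-1 shifts and GL2A7 stains only the buffer lanes, suspect lost binding and confirm it with the tail antibody. If the buffer lanes are empty too, look for proteolysis or a handling error. Your claim of altered N-glycosylation is supported if the tail antibody's bands differ before digestion and line up afterward.

Finally, while you wait for the antibody, try Endo H with GL2A7, checking that the signal survives. It removes high-mannose and hybrid glycans, so a bigger shift in the knockout would suggest less Golgi processing. Complex glycans stay attached, so it cannot give you the mature protein's core mass.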